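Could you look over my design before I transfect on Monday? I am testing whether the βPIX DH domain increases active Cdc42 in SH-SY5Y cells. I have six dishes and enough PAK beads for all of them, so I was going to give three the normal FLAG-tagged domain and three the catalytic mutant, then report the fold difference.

Normalizing to the mutant is customary, but it conceals anything both fragments do. Myosin II inhibits Dbl-family GEFs through their DH domains, so even a dead domain can elevate Cdc42-GTP, seemingly by dislodging native GEFs from myosin.

Split your dishes among FLAG alone, mutant and wild type, and repeat on separate days. Normalize active/total Cdc42 to FLAG alone. If equally expressed fragments both increase it, test whether endogenous βPIX, captured by an epitope outside the domain, brings down less myosin IIB. Published experience is uneven, so verify the effect in your line.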